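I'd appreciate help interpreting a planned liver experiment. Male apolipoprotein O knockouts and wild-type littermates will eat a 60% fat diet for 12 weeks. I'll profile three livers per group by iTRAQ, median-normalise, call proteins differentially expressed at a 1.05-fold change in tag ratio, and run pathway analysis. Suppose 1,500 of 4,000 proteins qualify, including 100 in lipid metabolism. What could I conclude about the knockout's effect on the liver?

Each tag ratio contains the genotype effect plus differences between individual mice, digests and labelling reactions. Median normalisation removes an overall loading offset, but protein-specific variation does not cancel, and a 5% threshold leaves little room for it.

As a rough calculation, a 7% coefficient of variation between samples gives a standard error of about 5.7% for the ratio of two three-mouse means. Nearly 40% of unchanged proteins would then cross 1.05-fold in either direction, which is about 1,500 of 4,000. Livers from fat-fed mice can easily vary more than this. Compression of iTRAQ ratios can shrink real effects, but does not make small ratios reliable.

Differences in retained blood, steatosis or immune infiltration can also shift whole protein families together. With three mice per group, one unusual liver could supply a 5% change and a coherent pathway signal. Nor are 100 lipid proteins persuasive by themselves. If about 270 of the detected proteins carry that annotation, which is plausible for liver, random selection would yield 100.

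These counts therefore establish neither widespread remodelling nor altered lipid metabolism, although they do not exclude real effects. The individual-mouse values should be analysed with moderated tests and false discovery control, using the 4,000 quantified proteins as the enrichment background. Repeating the count across the nine other balanced splits of the six mice would show whether genotype stands out from arbitrary grouping. Any surviving candidates need targeted measurement in additional mice, with liver triglyceride and histology to support a lipid phenotype.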